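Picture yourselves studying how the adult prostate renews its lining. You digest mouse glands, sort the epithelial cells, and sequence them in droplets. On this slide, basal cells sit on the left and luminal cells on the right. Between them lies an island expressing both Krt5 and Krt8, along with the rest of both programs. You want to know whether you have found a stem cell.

Your first suspect should be two neighbors stuck together. The instrument's advertised doublet rate counts only coincidences. Add surviving attachments, and epithelial estimates can climb to three in ten, even after sorting.

So build the impostor yourselves. In each sample, average the basal and luminal mean normalized profiles. If your island matches that mixture better than either parent, correlating at roughly 0.99 or more, check for elevated counts, no private markers, and clustered DoubletFinder calls. With all four, set it aside as putative doublets. Real intermediates remain possible, but show me both programs inside one cell.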